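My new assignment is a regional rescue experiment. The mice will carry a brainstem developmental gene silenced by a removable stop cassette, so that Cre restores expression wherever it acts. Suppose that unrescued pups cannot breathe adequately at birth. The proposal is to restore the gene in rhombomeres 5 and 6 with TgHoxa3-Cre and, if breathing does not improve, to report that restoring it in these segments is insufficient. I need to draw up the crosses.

A failed rescue means something only if the gene came back throughout the region I name. TgHoxa3-Cre cannot give me that assurance, because it leaves some of r6 unrecombined at E11.5. Whole populations can escape it, with caudal r6 their most plausible birthplace. In my design, such cells would keep the stop cassette and stay mutant. If breathing depends on them, I would wrongly dismiss the region.

MafB-Cre recombines all of r6, so it is my starting choice. I should expect the same difference with this allele but confirm it. I will cross both drivers to one reporter, collect embryos as the affected neurons are specified, and score their labeled fraction per animal, with Hoxb4 marking the r6/r7 boundary. I will also stain for the restored gene product and watch pups from delivery.

Rescue by MafB-Cre alone would point toward caudal r6, provided I could exclude activity in r7 and later Cre expression. I will build the crosses around MafB-Cre, and report insufficiency only if breathing still fails after verified restoration across both segments.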